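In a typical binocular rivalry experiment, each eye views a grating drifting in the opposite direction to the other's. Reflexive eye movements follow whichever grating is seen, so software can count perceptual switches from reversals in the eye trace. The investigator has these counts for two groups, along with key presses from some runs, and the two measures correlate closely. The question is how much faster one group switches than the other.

Suppose perception switches T times per minute. The software catches a fraction h and adds f false detections per minute, giving M = hT + f. The error, f − (1 − h)T, is positive for slow switchers and negative for fast ones, yet correlation can remain excellent.

Subtracting groups with shared errors gives M2 − M1 = h(T2 − T1), so the measured gap probably understates the truth. Regress software rates on reported rates, confirm that both groups share the line, and divide the gap by its slope. This model has limited supporting evidence, so check it against physical motion reversals.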